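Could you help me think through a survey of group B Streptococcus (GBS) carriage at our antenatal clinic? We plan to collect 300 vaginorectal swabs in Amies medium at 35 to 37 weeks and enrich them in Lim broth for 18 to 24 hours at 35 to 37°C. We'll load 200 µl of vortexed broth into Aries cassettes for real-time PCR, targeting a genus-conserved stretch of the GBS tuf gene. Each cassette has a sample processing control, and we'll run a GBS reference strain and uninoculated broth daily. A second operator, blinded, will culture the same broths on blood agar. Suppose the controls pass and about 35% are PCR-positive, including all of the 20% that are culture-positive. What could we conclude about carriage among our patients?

Let's follow a GBS cell off the swab. It survives in Amies, then multiplies in warm Lim broth, where colistin and nalidixic acid suppress Gram-negative competitors. Enterococci may crowd it out, so it could reach the plate outnumbered or dead while its DNA remains detectable. Culture could therefore miss some carriers, although explaining our whole gap would require it to miss 45 of 105, or 43%. That is a lot after enrichment.

Now let's follow a viridans streptococcus from a woman without GBS. It survives the same journey, tolerates the same antibiotics and multiplies overnight. In the cassette it is lysed and releases its own tuf gene. Because we chose a stretch conserved across the genus, our primers and probe should recognise it too. Such streptococci are common in vaginorectal flora, and we would need them to register in only 45 of 240 culture-negative women, about 19%, to produce the entire excess. That is readily plausible.

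Our controls would still pass, because none contains another streptococcus. Detecting every culture-positive sample also says nothing about specificity.

So we cannot report 35% carriage, since many of the extra positives are probably other streptococci. With colonies properly identified, we can report culture-confirmed carriage of 20% (60/300, 95% interval roughly 16 to 25%), probably a modest underestimate. We should switch to a GBS-specific target such as cfb or sip, check it against other streptococci and enterococci, and retest the saved broths, particularly the 45 discordant ones.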